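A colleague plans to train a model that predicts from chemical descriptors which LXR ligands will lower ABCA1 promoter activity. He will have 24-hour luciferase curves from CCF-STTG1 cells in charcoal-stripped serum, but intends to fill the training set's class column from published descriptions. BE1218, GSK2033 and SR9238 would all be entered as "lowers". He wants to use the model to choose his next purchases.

Fill the class column from the curves. For each ligand, compute 100 × (signal − vehicle)/(T0901317 maximum − vehicle), and enter "lowers" only where the response is negative.

The published descriptions would teach the model an error. These three analogues are all called inverse agonists, but in his assay BE1218 gives partial activation and only GSK2033 and SR9238 suppress. The model would learn that their common scaffold means suppression and could recommend activators. Keep any LXRβ SRC1 recruitment data as corroboration, and train on the measured directions, with BE1218 entered as an activator.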